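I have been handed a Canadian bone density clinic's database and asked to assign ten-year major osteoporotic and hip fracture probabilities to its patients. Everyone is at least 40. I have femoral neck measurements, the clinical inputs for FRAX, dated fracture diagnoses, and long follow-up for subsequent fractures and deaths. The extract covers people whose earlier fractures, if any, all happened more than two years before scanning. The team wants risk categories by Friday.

The site and number of old fractures still predict new ones after bone density is accounted for. FRAX reduces that history to yes or no, so simply exporting its answers would understate risk for patients with clinical vertebral or multiple fractures.

I therefore need a count and a vertebral flag for each person. I will count only distinct, clinically diagnosed low-trauma fractures, dropping those of the skull, neck, hands, ankles and feet. Repeat visits for one injury count once. Then I will run Canadian FRAX with femoral neck density, setting prior fracture to yes whenever the count is above zero.

The next step is the one that changes categories. A count of two or more gets major osteoporotic probability multiplied by 1.3 and hip probability by 1.7, even without a hip or spine fracture. A solitary clinical vertebral fracture gets 1.3 on the major probability only. Nobody gets 1.3 twice. Everyone else stays put, including those with one old hip fracture, whose risk may already be reflected in their age and density. Only then will I apply the 20% major and 3% hip cutoffs.

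Since the factors have not been validated outside their mostly female referral population, I should use our follow-up. Within each history group, I will divide ten-year cumulative incidence, treating death as a competing risk, by mean predicted probability. For local factors, I can calculate those ratios from unadjusted predictions in a random two-thirds of patients, retain those whose confidence intervals exclude one, and check that corrected ratios sit near one in the other third.

Friday's report will include unadjusted results as a sensitivity analysis. It will say that 1.7 is imprecise, that exactly two fractures may carry less excess, and that the factors are unproven for symptomless vertebral findings on imaging.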